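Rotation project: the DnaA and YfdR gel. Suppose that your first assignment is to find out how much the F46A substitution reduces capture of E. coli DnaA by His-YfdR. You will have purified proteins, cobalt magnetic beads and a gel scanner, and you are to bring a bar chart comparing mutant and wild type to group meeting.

1. Pair 10 pmol of His-YfdR with 20 pmol of either DnaA, so both start on equal terms.
2. Run each protein alone with beads too, to measure DnaA background and baseline YfdR recovery.
3. Quantify against standard curves, since proteins stain differently.
4. Chart DnaA minus its background, without dividing by YfdR. Wild type brings back extra YfdR and F46A doesn't, so dividing would erase part of their difference.
5. Chart recovered YfdR separately, because it is a result in its own right.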